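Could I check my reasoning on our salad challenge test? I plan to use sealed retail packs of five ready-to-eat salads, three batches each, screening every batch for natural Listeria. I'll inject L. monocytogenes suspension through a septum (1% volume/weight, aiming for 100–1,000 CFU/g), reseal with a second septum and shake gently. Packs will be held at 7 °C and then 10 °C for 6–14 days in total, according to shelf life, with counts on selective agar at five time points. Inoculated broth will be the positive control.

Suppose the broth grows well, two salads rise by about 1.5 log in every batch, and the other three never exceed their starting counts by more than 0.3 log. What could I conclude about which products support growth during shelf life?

You could conclude that two salads support growth and the other three don't, over the shelf lives and temperatures you tested. The usual dividing line is a rise of more than 0.5 log, judged on the worst batch. A rise of 1.5 log, about thirtyfold, is well beyond that, while 0.3 log is within ordinary counting and pack variation.

Could the injection have altered the packs enough to mislead you? It would have to change the atmosphere or moisture appreciably, but the septa keep the gas in, and 1% added liquid is very little for a salad. The broth shows that your inoculum could grow, and the two positive salads show that the procedure detects growth in real packs. Screening covers natural contamination, and five time points make a missed peak unlikely.

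So I'd report each product's largest increase across its three batches as its growth potential, alongside the storage profile. Listeria may still survive in the three stable salads, but the other two are the ones needing growth controls.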